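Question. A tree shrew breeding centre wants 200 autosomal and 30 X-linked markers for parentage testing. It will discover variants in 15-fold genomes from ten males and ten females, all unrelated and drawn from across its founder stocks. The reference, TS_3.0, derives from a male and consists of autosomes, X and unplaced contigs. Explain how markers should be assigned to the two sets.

Model answer. Markers informative in only one family are a common worry, but the broad discovery sample guards against that. The less obvious difficulty is inferring inheritance from a map that lacks a category for part of its source genome. Unacknowledged sequence can be merged into recognised chromosomes, so that its stated location predicts the wrong transmission.

In this case, Y sequence could enter either set. TS_3.0 contains megabase blocks with male-only coverage on both X and chromosome 26. A supposed X marker there would pass from father to son and fail in daughters, so true parents might be rejected.

Assignment should follow local female-to-male depth. Normalise each animal to its autosomal coverage and calculate window ratios before any missing-data filter. Accept X markers where the ratio is near two, and autosomal markers where it is near one on an assembled autosome. Classify ratios below about 0.3 as candidate Y, and verify them by male-specific PCR with an Sry control. Because a quarter or more of Y fragments may escape this cutoff, exclude intermediate windows from both sets as well.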